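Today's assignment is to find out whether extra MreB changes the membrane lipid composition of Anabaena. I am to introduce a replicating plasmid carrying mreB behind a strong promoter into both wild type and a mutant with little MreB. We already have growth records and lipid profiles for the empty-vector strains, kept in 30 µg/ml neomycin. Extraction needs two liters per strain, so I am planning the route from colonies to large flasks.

The lipid comparison depends on cells staying intact throughout scale-up, and 30 µg/ml could lose them all. Excess MreB can be harmful, and stronger selection probably favors more plasmid copies. The sustainable dose might be near a tenth of the control's, so even a fivefold cut could fall short.

1. I'll include low-dose plates when selecting transformants, as a precaution, and start liquid cultures at a fifteenth of the usual dose, or 2 µg/ml, with a backup a little lower.

2. I'll set up 30, 15, 7.5, 3.75, 1.9 and 0.94 µg/ml. Each background gets its own series, because the mutant starts with less MreB and may tolerate more.

3. I'll grow plasmid-free cells at every concentration to see where selection stops working.

4. I'll carry the series through several subcultures before committing to large flasks. This is the step I must not shorten, because early growth can suggest a dose about four times too high. At every transfer I'll pellet a sample and look at the liquid above it. Blue or pink means that lysed cells have released phycobiliproteins.

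5. I'll pick a concentration that gives repeated growth without lysis and keeps the plasmid. If plasmid-free cells survive there too, I'll use early passages and check the plasmid often, without pushing the antibiotic back into the lytic range.

6. At the final dose, I'll confirm elevated MreB by immunoblot against the empty-vector strain. Detecting the plasmid doesn't establish overexpression.

7. I'll grow fresh controls at the matching low dose for extraction. Using the old profiles would confound MreB with antibiotic exposure.

The evidence behind these rough factors is narrow, mainly BolA in Fremyella, and the copy-number explanation is unmeasured. My own dilution series will have to settle the dose for Anabaena before I book the lipid analysis.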